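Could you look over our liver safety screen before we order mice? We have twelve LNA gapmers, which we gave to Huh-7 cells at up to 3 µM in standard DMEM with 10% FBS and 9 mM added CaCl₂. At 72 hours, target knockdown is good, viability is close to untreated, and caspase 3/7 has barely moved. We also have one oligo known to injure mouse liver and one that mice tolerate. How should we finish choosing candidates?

Calling all twelve safe could send a hepatotoxic gapmer into animals. In glucose medium, Huh-7 cells make much of their ATP by glycolysis, so they withstand the mitochondrial injury that appears to contribute to gapmer toxicity. Knockdown only establishes uptake. Repeat the screen with galactose replacing glucose, which forces reliance on oxidative phosphorylation and can make death and caspase activation much clearer.

1. For 50 mL, mix 43.55 mL glucose-free DMEM, 5 mL FBS, 0.5 mL of 1 M galactose and 0.45 mL of 1 M CaCl₂, leaving 0.5 mL for oligo. This gives 10% FBS, 10 mM galactose and 9 mM added calcium. A base with 4 mM glutamine and 1 mM pyruvate is conventional. Do not substitute low-glucose DMEM, which contains about 5.5 mM glucose.
2. Make a matched glucose medium.
3. In both media, dose a concentration series up to 2–3 µM, including your two reference oligos.
4. Pilot exposures of two to five days and keep the times that best separate the references. Expect toxicity to begin around 48 hours and cell loss by 72, so distrust earlier negatives.
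5. Subtract background from viability and caspase signals, then divide by the corresponding value for oligo-free cells in the same sugar and calcium. Galactose itself alters growth.
6. Accept the run only if untreated galactose cultures remain healthy and the references separate. Use those references to set thresholds.
7. Flag concentration-dependent viability loss or caspase activation in galactose, even if glucose wells look normal. Follow up with propidium iodide for death and JC-1 for depolarization.

Favor potent candidates that remain unflagged. The evidence for gapmers is narrow, so calibrate with any others whose animal outcomes you know. Human cells can still miss mouse-specific RNA off-targets and immune-mediated injury.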